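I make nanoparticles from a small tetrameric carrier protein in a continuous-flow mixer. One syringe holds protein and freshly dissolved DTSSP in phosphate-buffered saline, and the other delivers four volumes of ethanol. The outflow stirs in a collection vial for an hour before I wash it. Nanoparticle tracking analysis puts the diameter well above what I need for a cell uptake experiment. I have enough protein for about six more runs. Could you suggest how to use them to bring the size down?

Particles assembled with DTSSP present can grow larger as its dose rises, probably because it makes passing contacts between crowded clusters permanent. Your mixer and vial allow those contacts too.

Keep three runs unchanged, and leave DTSSP out of the other three. Pellet the crosslinker-free outflow, sonicate it into amine-free buffer, and only then fix it with 5 mM DTSSP for an hour at 4 °C. Quench with Tris and wash. This behavior is known from just one protein, so compare tracked diameters in matching buffer, and measure recovery in case unfixed cores dissolve.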